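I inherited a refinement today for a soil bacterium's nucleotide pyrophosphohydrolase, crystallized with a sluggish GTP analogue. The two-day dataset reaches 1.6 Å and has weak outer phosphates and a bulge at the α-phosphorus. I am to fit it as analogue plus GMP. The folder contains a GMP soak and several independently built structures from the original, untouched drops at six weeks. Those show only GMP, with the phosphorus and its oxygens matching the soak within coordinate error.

Normally I would borrow GMP from the soak, and the weakness of doing so is that added product can lie differently from product made in the crystal. After in-line attack, the inverted phosphate sometimes keeps its new oxygen on the attack axis. If the soak has relaxed away from that position, the mixture leaves a peak that invites a pentacovalent interpretation.

That problem requires the two poses to differ, and here they coincide. The six-week crystals made their own GMP, contain no visible substrate, and were built independently, yet their phosphate matches the soak. I have no reason to grow anything else, and I will use the soaked coordinates.

I will superpose them on the two-day model and refine analogue at q and GMP at 1 − q, with ordinary tetrahedral restraints. The outer phosphates will give me a starting q, since they disappear after cleavage. Afterwards I will check that their B-factors are reasonable and inspect the difference map to see whether the bulge has been accounted for.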